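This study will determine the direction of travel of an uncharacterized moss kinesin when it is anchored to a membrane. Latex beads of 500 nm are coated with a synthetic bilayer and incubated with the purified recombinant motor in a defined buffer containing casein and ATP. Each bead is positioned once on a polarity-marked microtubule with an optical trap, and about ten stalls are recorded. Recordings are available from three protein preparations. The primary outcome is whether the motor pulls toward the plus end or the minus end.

The beads receive a single purified motor species, so whichever side faces the microtubule offers the same kind of motor. One placement per bead is therefore sufficient for this outcome. Lifting, tumbling and retesting are needed when beads may carry opposing motors, as after incubation in tissue extract, and one-way stalls are being used to argue that one is absent. Here there is no second species for an orientation to conceal.

We will identify stalls using force and duration thresholds fixed before scoring, and read their direction against the polarity mark. Microtubules with ambiguous marks will be excluded without reference to bead movement. Each motile bead will contribute one observation, its predominant stall direction. We will report the plus-directed proportion with a binomial confidence interval, both overall and for each preparation.

Beads that never move will be tabulated separately and will not be described as motor-free. Any bead that disagrees with the majority will prompt a review of its microtubule's marking. Agreement across beads, microtubules and preparations will be taken as the motor's direction under these conditions.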